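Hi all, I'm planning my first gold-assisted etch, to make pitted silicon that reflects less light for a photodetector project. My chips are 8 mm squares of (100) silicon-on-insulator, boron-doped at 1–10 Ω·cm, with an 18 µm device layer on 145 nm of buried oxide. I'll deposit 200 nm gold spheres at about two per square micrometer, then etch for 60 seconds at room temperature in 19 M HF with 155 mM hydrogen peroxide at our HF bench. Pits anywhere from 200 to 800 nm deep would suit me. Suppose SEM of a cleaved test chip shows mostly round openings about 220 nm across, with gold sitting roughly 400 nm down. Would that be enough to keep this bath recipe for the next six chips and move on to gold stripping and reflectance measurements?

Openings of 220 nm from 200 nm spheres, with gold about 400 nm down, are what you'd expect if the particles sank roughly straight in, so I'm looking for anything that picture could hide.

The bath reaches the chip's edges as well as its face, and HF will attack the exposed buried oxide there. At a typical rate of around a micrometer per minute or less, though, the undercut is negligible on an 8 mm chip. It shouldn't reach the oxide through the pits either, since they penetrate only about 2% of your 18 µm device layer.

Peroxide is reduced at the gold, injecting holes into the silicon. Those could wander and make porous material away from the particles, but your bath is very rich in HF, the doping is light, and openings barely wider than the spheres suggest that dissolution stayed local. The silicon leaves as soluble fluorosilicate, along with hydrogen that could shield patches or displace particles. Mostly round openings argue against much sideways travel, and your depth window tolerates half to twice the observed depth, so ordinary variation between chips should be fine. The gold itself is essentially insoluble in this bath and remains at the bottoms of wide, shallow pits, where a stripping solution should reach it.

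Then there is the light. Two 220 nm openings per square micrometer cover about 8% of the surface, so the drop in reflectance may be modest, although pits this size also scatter. That is what your next measurement will tell you, and a small effect would point first to particle density, which you can change without touching the bath.

So yes, I'm confident that result would be enough. Keep the recipe and the 60 second etch for the six chips, strip the gold and measure reflectance.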